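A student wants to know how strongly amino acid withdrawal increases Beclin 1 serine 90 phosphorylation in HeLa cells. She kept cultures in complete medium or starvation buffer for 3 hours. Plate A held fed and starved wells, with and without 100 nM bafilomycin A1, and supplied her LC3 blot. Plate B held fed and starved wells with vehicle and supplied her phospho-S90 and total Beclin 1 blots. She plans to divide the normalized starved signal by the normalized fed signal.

The calculation follows from what produces each band. Within the linear range, the phospho-S90 signal is a × B × f, where B is the amount of Beclin 1 loaded, f is the fraction phosphorylated, and a is a detection constant. The total Beclin 1 signal is b × B, with its own constant b. Dividing removes the amount loaded:

P = phospho-S90/total Beclin 1 = (a/b) × f.

For samples detected together, the constants cancel as well:

P(starved)/P(fed) = f(starved)/f(fed).

This ratio describes the starvation response provided that the denominator represents resting cells. That condition can fail when the lysates come from bafilomycin-treated wells. At 100 nM for 3 hours, the drug raises S90 phosphorylation even in fed cells, probably through reactive oxygen species, and the inflated denominator can understate the response.

Here, both Beclin 1 measurements came from plate B, which received only vehicle. The drug on plate A cannot enter either term. She should calculate P(starved)/P(fed) as planned and report it as the starvation effect.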